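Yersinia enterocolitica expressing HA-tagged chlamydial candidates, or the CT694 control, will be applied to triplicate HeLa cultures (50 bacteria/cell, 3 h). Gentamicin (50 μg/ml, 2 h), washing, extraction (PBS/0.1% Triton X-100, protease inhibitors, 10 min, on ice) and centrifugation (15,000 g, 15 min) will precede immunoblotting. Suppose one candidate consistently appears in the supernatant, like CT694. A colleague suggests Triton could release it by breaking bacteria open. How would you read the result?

The fractionation depends on Triton opening HeLa cells while leaving bacteria intact enough to pellet. The host plasma membrane is readily permeabilised by 0.1% Triton, whereas Yersinia is protected by a cation-stabilised lipopolysaccharide layer and a peptidoglycan wall. Efficient lysis normally needs EDTA with lysozyme, a harsher detergent or mechanical force. Ten minutes on ice in this buffer should release very little bacterial cytoplasm, and 15,000 g is ample to pellet the cells.

The preceding gentamicin treatment deserves thought, because the extracted bacteria are not all healthy. Aminoglycosides can perturb the envelope, but killed cells generally remain as sedimentable bodies, and washing removes protein already shed into the medium. Some trace leakage is plausible, while wholesale lysis is unlikely.

Would that leakage cancel in the comparison with CT694? Not necessarily, since the two proteins may be expressed at different levels, and a positive control does not measure background release. As a rough illustration, if 1% of bacterial contents escaped and 20% of CT694 were translocated, a retained candidate would need about twentyfold higher expression to give an equal supernatant band. It would then show an overwhelming pellet band. Nothing described suggests this, and a supernatant-to-pellet ratio resembling that of CT694 would require far more lysis than these conditions should cause.

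The result is therefore best read as delivery of the candidate into HeLa cells, most likely by the type III system, with Triton lysis an improbable explanation. Reprobing both fractions for a bacterial cytoplasmic protein such as SycO would answer the colleague directly, and it should stay in the pellet. A translocation-deficient strain would confirm the route. The candidate is a likely effector, although delivery by Chlamydia itself remains to be shown.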